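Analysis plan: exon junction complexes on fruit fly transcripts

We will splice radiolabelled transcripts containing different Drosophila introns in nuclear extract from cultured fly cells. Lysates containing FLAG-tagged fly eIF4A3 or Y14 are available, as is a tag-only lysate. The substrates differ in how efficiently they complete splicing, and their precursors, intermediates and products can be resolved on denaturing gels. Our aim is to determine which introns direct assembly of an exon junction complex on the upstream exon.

The primary endpoint will be RNA recovery in 1% Empigen BB without crosslinking. Recovery in mild buffer alone could misclassify poorly spliced substrates, because eIF4A3 can accompany stalled spliceosomes without being deposited. Empigen disrupts this association but spares eIF4A3 that MAGOH–Y14 has locked around RNA. Y14 therefore remains a useful bait despite binding RNA indirectly.

1. Each substrate will have a 3′ splice-site mutant that blocks exon ligation. Both forms will also be made with a first exon of about 15 nucleotides, eliminating the deposition site 20–24 nucleotides upstream of the junction.
2. Tagged lysate will be added before a splicing incubation of about two hours, since these subunits scarcely exchange after assembly.
3. We will reserve input and divide each reaction equally. One portion will undergo anti-FLAG precipitation in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. The second will use that buffer plus 1% Empigen for binding and all washes.
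4. Following proteinase K digestion and extraction, RNA will be run beside input equal to 12% of one portion.
5. Recovery of each species will equal 0.12 × (bait signal − tag-only signal)/input signal. Both buffer conditions will be reported.

An intron will be scored positive when both baits recover its spliced product in Empigen above the short-exon and intronless controls. Resistant stalled RNA will indicate assembly before ligation. Signal confined to eIF4A3 in mild buffer will be classed as recruitment, which is the expected outcome for stalled short-exon RNA.

The supporting evidence is qualitative and comes from one substrate family in human extracts. We will therefore process a human reaction in parallel and confirm that a fly spliced product retains Y14 in Empigen before interpreting negatives. Resistance will be reported as stable assembly, with no claim that the bait contacts RNA.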